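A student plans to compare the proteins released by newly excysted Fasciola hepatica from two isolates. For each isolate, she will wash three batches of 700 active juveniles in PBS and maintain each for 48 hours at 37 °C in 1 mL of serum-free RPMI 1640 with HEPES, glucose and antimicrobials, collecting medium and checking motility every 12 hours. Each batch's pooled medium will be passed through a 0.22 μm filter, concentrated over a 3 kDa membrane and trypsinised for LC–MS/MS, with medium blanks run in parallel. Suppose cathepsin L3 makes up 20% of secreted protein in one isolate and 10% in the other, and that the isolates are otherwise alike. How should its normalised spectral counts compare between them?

Let's start with what we count: fragmentation spectra assigned to cathepsin L3 peptides, as a share of all assigned spectra. We are comparing the same protein in similar mixtures, so its length and peptide detectability largely cancel. With no real difference between isolates, we would expect a ratio near one.

Could ruptured juveniles distort that? Their internal proteins would pass the filter and swell the denominator. But to erase a twofold difference, leakage would have to roughly double the total protein in the 20% isolate alone. With otherwise similar isolates and motility checked every 12 hours, that is unlikely. Similar leakage in both would lower both shares while largely preserving the ratio.

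We should also allow for counts rising less than proportionally for an abundant protein, since the instrument avoids repeatedly selecting the same peptides. Peptides shared with related cathepsins can blur the difference too, so we check it using those unique to L3. Both effects could narrow the gap, but are unlikely to remove it.

We therefore expect normalised cathepsin L3 counts to be roughly twice as high in the 20% isolate, perhaps somewhat less than twice. The counts themselves need not equal 20% and 10% of the total.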